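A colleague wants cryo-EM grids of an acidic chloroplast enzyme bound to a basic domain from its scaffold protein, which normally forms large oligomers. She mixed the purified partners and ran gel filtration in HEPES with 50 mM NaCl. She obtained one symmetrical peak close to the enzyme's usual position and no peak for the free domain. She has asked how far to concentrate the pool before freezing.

The pool may contain only enzyme, because 50 mM NaCl can break a charge-driven complex and the released basic domain can stick to the resin. Before making grids, dialyze, mix and rerun both proteins in 20 mM HEPES, 5 mM NaCl, pH 7.2. Losing unbound domain is acceptable. Require co-elution on SDS-PAGE, compared with each protein alone. Even 10 mM may be too salty, although evidence for that limit is narrow and she should test her own pair. Since low salt promotes artifacts, she should also confirm binding by native mass spectrometry near 5 mM ammonium acetate.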